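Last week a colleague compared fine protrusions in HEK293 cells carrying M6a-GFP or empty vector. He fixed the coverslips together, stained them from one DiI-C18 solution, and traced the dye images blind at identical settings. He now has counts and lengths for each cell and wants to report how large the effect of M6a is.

His comparison may understate the effect. DiI can miss stretches of the thin tubules M6a induces, so equal treatment can produce unequal errors. The shortfall's size is unknown, but retracing his cells in GFP will estimate it.

He should repeat the comparison using GFP traces, with a similarly tagged, non-tubulating surface protein as the control. Red fusions with NBD-C6-sphingomyelin, which shows tips better, are another option. He must also compare both groups' tag-based counts and lengths before and after fixation, which can itself remove protrusions. If either drops, he should report live measurements.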